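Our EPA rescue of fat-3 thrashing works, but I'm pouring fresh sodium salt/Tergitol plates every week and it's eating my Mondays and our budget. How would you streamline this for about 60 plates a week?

Pour fortnightly and switch to 35 mm plates. At 4 ml each, 120 plates need about 500 ml, or 32 mg of EPA sodium salt at 0.2 mM. That's 60% less than 10 ml plates at the same dose.

Keep your current recipe, dry overnight and store unseeded at 4°C in dark, airtight weekly packs, nitrogen-flushed if possible. Seed as needed. Compare two-week-old plates with fresh ones for thrashing rescue before committing, and try three weeks if they match. Weighing the powder into single-batch portions also saves time and protects the rest.

If cost still bites, mix EPA methyl ester into concentrated OP50 just before seeding ordinary NGM. The free acid or salt may rescue poorly this way, possibly through weaker uptake. That route uses less lipid and ends custom pouring, but you'll need to retitrate the dose. Start at 50 µM over the agar volume and check rescue against your current plates.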